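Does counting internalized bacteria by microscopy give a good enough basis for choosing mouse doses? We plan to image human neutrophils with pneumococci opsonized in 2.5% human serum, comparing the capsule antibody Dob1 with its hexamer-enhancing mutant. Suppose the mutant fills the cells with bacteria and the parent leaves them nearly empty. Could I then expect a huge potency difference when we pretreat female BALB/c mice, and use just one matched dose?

No, because imaging still measures activity in dilute human serum. Parent Dob1 looks nearly inactive there, yet supports phagocytosis in mouse serum and protects female BALB/c mice. The potency gap in animals can be only around threefold. Keep your screen, but before choosing animal numbers, image both antibodies with recipient-mouse serum too, starting at 2.5% and one higher level with the same human neutrophils. Closer curves mean planning for a smaller advantage. Whatever you see, test the parent in mice at both the matched dose and triple that dose.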